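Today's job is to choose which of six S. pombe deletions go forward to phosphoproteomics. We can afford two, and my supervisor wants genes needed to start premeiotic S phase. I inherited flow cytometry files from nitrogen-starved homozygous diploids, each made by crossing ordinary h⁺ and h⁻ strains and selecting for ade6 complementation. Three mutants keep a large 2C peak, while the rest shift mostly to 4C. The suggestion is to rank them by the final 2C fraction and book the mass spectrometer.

That ranking assumes a cell left at 2C received the signal for meiosis and then failed to replicate. I cannot assume that here. The signal requires both mating types, and diploids made this way contain cells expressing only one, probably because mat1 still switches. Those cells would look blocked. Others mate and swell the higher peaks, which could conceal a real block. The affected share is poorly quantified and need not match between cultures, so subtracting wild type is unsafe. We could spend the whole budget on the wrong genes.

The shortlist therefore has to come from rebuilt diploids. I need two prototrophic parents, mat1-P H1Δ17 linked to natMX and mat1-M H1Δ17 linked to hphMX. The H1 deletion stops switching, and the two drugs together demand both alleles. I will delete each candidate in both parents using a third marker, and add distinguishable fluorescent reporters under the map3 and mam1 promoters.

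After a day of mating on malt extract agar, I will streak to yeast extract plates containing both antibiotics. Colonies must be fresh, as overgrown ones can enter meiosis. I will start cultures at OD600 0.025 in minimal sporulation liquid with nitrogen but without amino acids, and let them reach 0.3–0.5 overnight. Three nitrogen-free washes follow, then resuspension at 0.5 in that medium.

Before ranking anything, I want starved cells lying mostly on the diagonal of the two-reporter plot, and wild type making spores by 24 hours with no mating. Removing clumps should leave roughly 70–95% of cells. My arrested reference will be mei3Δ, and mei4Δ will show replication without sporulation. I will also look down the microscope, because 4C cells may be mitotic and events below 2C are probably spores.

Should the booking be immovable, the fallback is to put the reporters into the old strains and repeat the starvation, analyzing only small double-positive cells. Either way, a mutant earns a slot only if it stays at 2C while expressing both mating types. I will include late samples so that loose synchrony does not pass for arrest.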